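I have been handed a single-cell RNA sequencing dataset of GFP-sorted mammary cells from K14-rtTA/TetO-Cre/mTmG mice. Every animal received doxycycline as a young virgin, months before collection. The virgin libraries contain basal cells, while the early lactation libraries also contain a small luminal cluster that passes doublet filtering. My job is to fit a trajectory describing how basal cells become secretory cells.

A trajectory would assume an ancestry I haven't established. This driver can fire in luminal cells during pregnancy without doxycycline, leaving permanent GFP even where Krt14 transcripts are absent. Clean virgin libraries cannot exclude that. The leak is poorly quantified, so I need our own never-induced mice of identical genotype, stage and parity. I'll measure the GFP-positive fraction of all luminal cells before enrichment, mouse by mouse, and subtract the control mean from the induced mean. Only an excess would merit testing for basal origin. Meanwhile, I'll annotate the cluster as probable leak.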